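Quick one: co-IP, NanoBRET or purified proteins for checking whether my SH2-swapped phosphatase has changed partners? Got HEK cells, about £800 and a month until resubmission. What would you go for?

I'd go for co-IP. It fits your budget and deadline, and reviewers will accept it as evidence of changed partners in cells.

1. Spend the first week piloting expression and stimulation. Compare identically tagged wild type and swap, alongside empty vector and ideally a swap with the conserved SH2 arginine mutated to lysine. Start with one 10 cm dish and 5 µg DNA each, harvesting at 24 to 48 hours.
2. Make sure the partners are phosphorylated, since SH2 binding depends on it. Use the relevant ligand, or 100 µM fresh pervanadate for ten minutes as a positive control.
3. Lyse cold in 1% NP-40 and 150 mM NaCl with protease inhibitors and 1 mM orthovanadate. Bind to anti-tag beads for two hours, then blot for the original and expected partners.
4. Run three independent repeats in weeks two and three, normalising to recovered bait and keeping the last week for writing.

Check that HEK cells express the partners before buying antibodies, and co-transfect tagged versions if not. If signals are weak, try a catalytically dead version, as the enzyme may erase its own docking sites.

NanoBRET is better for transient binding, provided you already have the fusions and a suitable reader. Choose purified SH2 domains with phosphopeptides only if reviewers asked for direct binding.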